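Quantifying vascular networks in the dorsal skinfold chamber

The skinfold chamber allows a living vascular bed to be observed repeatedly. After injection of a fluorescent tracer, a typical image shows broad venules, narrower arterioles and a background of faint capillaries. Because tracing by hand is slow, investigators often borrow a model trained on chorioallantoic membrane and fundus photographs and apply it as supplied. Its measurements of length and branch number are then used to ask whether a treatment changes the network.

The broad venules are what catch an experienced analyst's eye, because their width and texture may be unlike anything the model learned. Beginners tend to search for mistakes among the faint capillaries. Yet a single bright, thick vessel can be rendered as an elaborate network, with individual junctions counted several times over. Since each invented segment is short, total length can remain accurate and the overlay persuasive while the branch count approaches ten times an observer's. A treatment that merely dilates vessels could then seem angiogenic.

Validation begins with a definition of which vessels count, particularly capillaries, applied to both methods. Choose pilot images that represent every group and caliber. Within them, outline regions holding the widest vessels and a comparison region of fine vessels. One observer should annotate all of them before seeing the model's output, as inclusion thresholds vary between people.

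The essential step is to travel along each wide vessel with the overlay enlarged. There should be a single centerline, interrupted by junctions only where branches truly depart. Loops, side-by-side tracks and bridges within the lumen are spurious. Afterward, verify that true forks carry one marker each, search for artifacts mistaken for vessels, and note overlooked branches. Record these four error classes individually.

For the same regions, divide the automated value by the manual one. Then draw Bland-Altman plots, with manual minus automated against their mean, for branch number and for length. A descending pattern shows that the overcount increases with the count and cannot be treated as a constant offset.

Biased counts may still serve for relative comparisons when the ratio is similar across groups. Where false junctions are plentiful or depend on the group, the choices are manual tracing (about twelve minutes an image), retraining, or a validated length measurement.

Support for the tenfold figure is slender, and differing treatment of capillaries may explain some of it. It cannot be used as a divisor, and every new image type needs its own check.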